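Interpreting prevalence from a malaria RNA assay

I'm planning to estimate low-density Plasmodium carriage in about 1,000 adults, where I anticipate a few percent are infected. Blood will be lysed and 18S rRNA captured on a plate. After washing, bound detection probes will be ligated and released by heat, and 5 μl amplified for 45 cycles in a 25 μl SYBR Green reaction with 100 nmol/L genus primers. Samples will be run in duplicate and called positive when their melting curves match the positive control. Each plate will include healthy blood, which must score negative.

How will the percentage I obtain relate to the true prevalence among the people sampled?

The percentage you measure is the infections you detect plus any false positives. Each parasite contains thousands of 18S rRNA copies or more, so this assay can detect densities well below the reach of microscopy. It will mainly miss people with so few circulating parasites that the sampled blood contains almost no target.

At a prevalence of a few percent, even a 1% false-positive rate would matter, so primer dimers deserve a thought in a 45-cycle SYBR reaction. To be counted, however, they would have to both form and melt like the intended product. Primers at 100 nmol/L limit their formation, and dimers are usually shorter and melt several degrees below a full ligated probe product. A primer pair prone to making a matching dimer would also make it in healthy blood, and would reveal itself in those controls across the twenty or more plates you need. Duplicates give a further check on sporadic signals. With melt-based calls and negative controls that stay negative, dimers are unlikely to inflate the count appreciably.

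Your percentage should therefore be close to the true prevalence among those sampled, falling short to the extent that some infections lie below the detection limit. For example, 30 positives among 1,000 adults would mean 3% detectable Plasmodium carriage, with a 95% interval of roughly 2–4% if you generalise to the population they represent.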